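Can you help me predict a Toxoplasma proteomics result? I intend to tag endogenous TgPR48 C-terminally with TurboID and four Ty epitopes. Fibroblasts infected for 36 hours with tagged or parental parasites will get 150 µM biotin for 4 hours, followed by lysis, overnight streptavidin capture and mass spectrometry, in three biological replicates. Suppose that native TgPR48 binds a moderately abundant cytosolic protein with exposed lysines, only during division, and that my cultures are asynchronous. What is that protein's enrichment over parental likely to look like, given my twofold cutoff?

Let's follow one partner molecule from the cytosol to the spectrometer. First it has to meet the fusion, and TurboID adds about 35 kDa, which could misplace TgPR48 or cover its binding surface. To erase the signal, though, the tag would have to prevent most encounters. C-terminal fusions at endogenous expression are commonly tolerated, and nothing here points to a terminal targeting signal, so we should treat this as a modest risk. Ty staining in dividing parasites and normal growth would be reassuring.

Next it has to be labelled while bound. Only a minority of our parasites are dividing at any instant, but we are labelling for four hours of a roughly six to eight hour cycle. Probably half or more will pass through some of division during the pulse, and TurboID labels within minutes. When our molecule lets go, the biotin stays covalently attached. It is lost only if the protein is degraded, and passing it to daughters keeps it in the sample. Asynchrony therefore costs us some signal without removing it.

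Then it has to reach the beads. A cytosolic protein should dissolve readily, and provided we wash away free biotin before lysis, streptavidin should capture it alongside the naturally biotinylated host and apicoplast carboxylases. Its biotinylated peptides may stay on the beads after digestion, but the others will be released and counted. In the parental sample, it arrives only by nonspecific sticking, which should be low for a moderately abundant protein after stringent washes.

So we should expect it to clear the twofold cutoff, plausibly by severalfold or more as a rough estimate. It may be absent from the parental samples altogether, in which case the exact ratio will depend on how we handle missing values. That enrichment would support proximity to TgPR48, although it would not by itself show direct or division-specific binding.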